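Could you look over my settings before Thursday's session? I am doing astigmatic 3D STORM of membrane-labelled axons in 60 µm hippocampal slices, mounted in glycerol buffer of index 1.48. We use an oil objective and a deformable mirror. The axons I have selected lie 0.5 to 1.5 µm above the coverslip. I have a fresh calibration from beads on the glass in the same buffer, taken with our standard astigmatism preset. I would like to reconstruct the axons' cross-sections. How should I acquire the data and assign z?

Use your standard preset and the bead calibration you already have.

A preset becomes unreliable when you focus tens of micrometres into tissue whose index differs from the oil's. Higher-order spherical aberration then survives the mirror's correction and rounds the spots, so the astigmatism must be raised with depth. Your axons, however, are within 1.5 µm of the glass. The mismatch aberration scales with the distance between coverslip and emitter, so it is negligible here. The rest of the slice lies beyond your axons and may add background, but their light does not cross it to reach the objective. You need no depth simulations.

Optimize the mirror as usual, add the preset and record, using overlapping planes if an axon exceeds the calibrated range. Fit each spot's widths, wx and wy, and read z from your curve of wx − wy. Apply the usual drift and focal shift corrections, then merge. As routine checks, confirm that a known stage step gives the expected z shift and that well-resolved axons look hollow.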